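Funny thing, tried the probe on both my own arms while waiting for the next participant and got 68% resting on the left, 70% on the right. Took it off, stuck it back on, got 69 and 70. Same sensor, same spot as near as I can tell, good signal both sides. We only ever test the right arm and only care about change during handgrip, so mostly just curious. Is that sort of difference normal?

Yes, that's completely normal. Just taking a probe off and replacing it commonly shifts resting saturation by a few percentage points, so a gap of one or two between arms is well within ordinary variation. Small differences in fat thickness or the vessels under the sensor could also account for it. Your repeats agreed within a point, which is good, and none of this affects the change you measure in the right arm during handgrip.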